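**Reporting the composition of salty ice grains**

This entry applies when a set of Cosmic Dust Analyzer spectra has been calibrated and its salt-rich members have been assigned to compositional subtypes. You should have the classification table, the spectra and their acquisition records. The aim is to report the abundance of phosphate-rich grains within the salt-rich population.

1. Separate spectra by trigger mode, because triggering on Na⁺ removes its peak. Phosphate grains can then go unrecognized as salt-rich, while chloride and carbonate clusters remain diagnostic.
2. Where phosphate clearly tracks impact triggering, report k/N, counting both phosphate (k) and salt-rich (N) spectra in that mode only. Pooling modes probably gives little over a third of the proper share.
3. Quote the pooled value as a low estimate, since restriction can overcorrect.
4. Truncate impact-triggered spectra immediately after Na⁺ and rerun the classification, because the mechanism has only limited, indirect support.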